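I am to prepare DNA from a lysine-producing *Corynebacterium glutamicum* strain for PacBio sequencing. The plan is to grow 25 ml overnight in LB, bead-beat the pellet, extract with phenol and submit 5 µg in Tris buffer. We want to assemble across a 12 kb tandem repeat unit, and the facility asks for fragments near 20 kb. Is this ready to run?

I notice that I would be using force to open a sturdy container whose contents must stay long. Impacts that crack a wall also snap the molecules spilling out of it. Digestion avoids that, and the useful digestive activity need not be the one on the label, since commercial enzymes can be mixtures.

Here the beads would probably leave me 2–8 kb pieces. I could meet the mass requirement and still have no molecule spanning a repeat unit. Simply dropping the beads won't do, because detergents alone can fail to open this organism.

So I will change the lysis to Zymolyase with mixed detergents, which can release DNA of about 20 kb. These cells lack its yeast glucan target, but the preparation also contains protease, which may be what helps. That is unproven and the method rests on one isolate, so I will keep the recipe whole.

The pellet goes into 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. After 30 minutes at 50°C and 3 hours at 37°C, it should be viscous. I will extract by inversion, use wide-bore tips and check the size on a gel before submitting.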